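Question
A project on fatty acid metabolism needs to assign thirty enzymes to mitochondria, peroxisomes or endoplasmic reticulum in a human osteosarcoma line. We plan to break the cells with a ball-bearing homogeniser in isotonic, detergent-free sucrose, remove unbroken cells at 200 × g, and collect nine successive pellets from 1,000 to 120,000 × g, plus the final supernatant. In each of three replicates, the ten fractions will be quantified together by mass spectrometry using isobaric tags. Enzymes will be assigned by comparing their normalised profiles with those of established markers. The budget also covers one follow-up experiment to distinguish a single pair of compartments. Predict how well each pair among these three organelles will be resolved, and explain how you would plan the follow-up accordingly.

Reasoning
My starting expectation comes from classical liver fractionation, where mitochondria and peroxisomes pellet close together and endoplasmic reticulum comes down much later as microsomes. That would point the follow-up at mitochondria versus peroxisomes. But does your preparation make the same particles?

Microsomes are made by the homogeniser, so their size depends on how the cells are broken. A ball-bearing device in isotonic sucrose is gentle. The same treatment that preserves mitochondria should leave much of the reticulum as large, ribosome-bearing sheets and tubules, which can sediment at modest forces. Your 200 × g clearing spin also keeps most large pieces in the sample.

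So I'd expect intact mitochondria to peak earliest, at around 1,000 to 5,000 × g. Peroxisomes in cultured cells are generally smaller than those in liver, which is background knowledge, and should peak later, perhaps at 5,000 to 15,000 × g. Nine pellets should sample that offset well, although results differ between laboratories on how cleanly pelleting separates these two organelles. The reticulum, though, probably spreads across those same intermediate pellets, putting it on top of the peroxisomes.

Could other steps change that ranking? Repeated handling may release peroxisomal matrix enzymes into the supernatant, but that signal would vary by protein and would not help assign membrane enzymes. Isobaric tags compress ratios through co-isolation, which makes close profiles harder to distinguish without changing which are closest. Mitochondrial contacts will drag some reticulum down early, but should produce a shoulder without merging the two profiles. Normalisation removes abundance differences, leaving only shape to separate the overlapping pair.

My prediction is that mitochondria will resolve well from reticulum and reasonably well from peroxisomes, while peroxisomes and reticulum will resolve worst. I'm moderately confident, since fragment size depends on clearance and stroke number, and your existing markers will show whether I'm right before the money is spent.

Run the main experiment unchanged, and plan the follow-up for peroxisomes versus endoplasmic reticulum. Use an equilibrium iodixanol gradient on the pooled intermediate fractions, where peroxisomes should band at higher density than reticulum even when the two pellet at similar speeds.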